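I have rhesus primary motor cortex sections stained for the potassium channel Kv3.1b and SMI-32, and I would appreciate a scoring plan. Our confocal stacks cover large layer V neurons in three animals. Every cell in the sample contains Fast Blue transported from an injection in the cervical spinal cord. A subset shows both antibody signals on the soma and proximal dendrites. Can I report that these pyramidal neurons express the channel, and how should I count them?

Yes, provided the usual staining controls hold. Cell identity becomes doubtful when SMI-32 and size are the only grounds for calling a few cells pyramidal, because that antibody also labels some large multipolar neurons that are probably interneurons. Your cells carried tracer back from the spinal cord. They are corticospinal neurons, a pyramidal population, and local interneurons have no axon there to take it up. Ordinary colocalization scoring is appropriate, with no additional identity stain.

1. Check the signals. Use sections without primary antibodies to assess background, and single-label sections to exclude bleed-through. Confirm that the channel antibody has been validated for specificity. Inspect unstained tissue for lipofuscin, which is common in large primate neurons and glows in several channels.

2. Fix the acquisition settings. Confirm that stacks within each staining batch were collected sequentially with the same laser power and gain, without saturation.

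3. Select cells with the Kv3.1b channel hidden. Mark tracer-filled neurons in systematically sampled fields, counting each once where its nucleus comes into focus. This keeps bright channel staining from influencing selection.

4. Set a positivity threshold from the controls before scoring, and apply it consistently. Record SMI-32 and Kv3.1b separately for every marked cell.

5. Judge overlap in single optical planes. Signal should follow the cell's own membrane through consecutive planes, since a flattened projection can superimpose neighboring terminals on it.

6. For each animal, divide the number of Kv3.1b-positive traced cells by the number of traced cells examined. Present all three values, treating the animal as the replicate.

You can then describe the positive cells as corticospinal pyramidal neurons immunoreactive for Kv3.1b. State that the percentage applies to neurons projecting to the injected cervical region, because other pyramidal populations were not sampled.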